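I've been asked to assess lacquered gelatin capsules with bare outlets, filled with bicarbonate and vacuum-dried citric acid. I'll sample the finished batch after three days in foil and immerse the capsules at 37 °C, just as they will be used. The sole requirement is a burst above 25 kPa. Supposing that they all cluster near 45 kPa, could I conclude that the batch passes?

These outlets will be soaking while pressure accumulates. A seal that loses strength with time breaks at a lower load when the load arrives slowly. That is probably why drying the acid, which removes water that helps make gas, costs such capsules about 60% of their burst pressure. Mine may well be paying that price.

Could it change my answer? It would matter if I were reporting the best this design can do, or blaming storage for a low value. But I am asking whether these particular capsules clear a minimum under their working conditions. Any loss from drying will already be included in the readings, and recovering it would only widen the margin.

A tight cluster near 45 kPa would therefore mean a pass at three days. I'll test as planned and keep the dried acid.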